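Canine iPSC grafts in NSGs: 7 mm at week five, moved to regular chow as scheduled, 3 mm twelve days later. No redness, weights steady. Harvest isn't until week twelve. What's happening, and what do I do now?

My best bet is that the first diet contained doxycycline and your cells still depend on inducible reprogramming factors, which is common in canine iPSCs. With dox gone, even established grafts can shrink within days. Confirm this against the diet and line records today. A cyst may instead have emptied, particularly if the drop was sudden or in just one graft, and ultrasound can show remaining fluid. Rejection is unlikely in NSGs.

If it was dox, arrange to harvest the shrinking grafts now. They have lost about 90% of their volume, and there may be nothing to score by week twelve. Even tiny grafts can contain three germ layers after this long off dox. Mark and photograph the sites, take the surrounding tissue and section at several levels.

Request H&E plus βIII-tubulin, smooth muscle actin and SOX17, since immature lineages are easy to miss, with a dog-specific marker to exclude mouse tissue. If there is enough, add OCT4, Ki67 and cleaved caspase 3, and freeze a sliver for transgene RT-qPCR.

Meanwhile, withdraw dox from cultured cells for one to two weeks. Colony collapse or loss of endogenous NANOG supports dependence, meaning incomplete reprogramming even if the grafts pass. Next time, graft clones that tolerate withdrawal, or keep dox on until tumors approach 10 mm, within humane limits. Then withdraw, measure daily and harvest a week later, sooner if they halve or reach 5 mm. That timing is uncertain for dog cells, so pilot it, and use embryoid bodies as your fallback evidence.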